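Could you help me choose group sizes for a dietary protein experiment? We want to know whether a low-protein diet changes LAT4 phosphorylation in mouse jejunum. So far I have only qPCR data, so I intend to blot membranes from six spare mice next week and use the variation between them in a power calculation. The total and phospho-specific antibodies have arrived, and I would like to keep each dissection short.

Your variance estimate will mean little if LAT4 degrades, so collect isolated villi. Quick mucosal scraping can leave it unblottable, probably by exposing ruptured cells to digestive proteases.

Work at 0–4°C with protease and phosphatase inhibitors. Open the jejunum, wipe it gently, and wash pieces three times in calcium- and magnesium-free PBS. Rotate for 30 minutes in PBS with 2 mM EDTA, shake the villi into fresh PBS, and pellet them before lysis. Phosphorylation changes remain detectable despite the wait. Confirm full-length LAT4 in your first mouse, then estimate the standard deviation of phospho/total ratios across all six.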